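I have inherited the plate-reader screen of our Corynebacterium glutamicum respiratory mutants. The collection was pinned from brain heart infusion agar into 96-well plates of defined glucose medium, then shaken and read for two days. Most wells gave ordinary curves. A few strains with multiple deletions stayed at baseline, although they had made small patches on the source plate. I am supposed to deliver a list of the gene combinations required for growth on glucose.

What did those flat wells actually test? The pins took cells off a rich surface and dropped them into a defined liquid. A strain that cannot manage both changes together would land on my list even if it could grow on glucose. More replicates from that source plate would just repeat the error.

I need an intermediate plate. I will pour the screening medium, with every supplement, as 1.5% agar, streak the flat strains and wild type on it, and wait for proper colonies. Then I will load one microplate with each strain from both agars, in independent triplicates at matched OD600.

Any strain that grows only after the defined agar comes off my list and gets flagged as dependent on culture history. I will sequence it against its stock to check for suppressors. Strains that fail by both routes remain candidates.

I know of this behavior only in a Bordetella oxidase mutant, and its cause is unknown. It may not occur here, but one extra microplate should tell me.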